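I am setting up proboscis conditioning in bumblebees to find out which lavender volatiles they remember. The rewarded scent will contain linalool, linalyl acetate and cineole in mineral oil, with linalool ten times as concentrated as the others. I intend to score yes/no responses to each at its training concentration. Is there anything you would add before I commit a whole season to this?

Add an opening round with all three at one weak dilution. Honeybees trained on an uneven limonene, myrcene and β-pinene blend favour the dominant compound in initial dilute tests, yet answer all three alike in later, stronger ones. Your bumblebees could do likewise.

To check, reward two groups of about 30 equally. Test one at training strength and the other at a weaker level that separate bees can learn and discriminate, randomising odorant order. Keep the dilute round for the season if it exposes differences that training strength misses.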